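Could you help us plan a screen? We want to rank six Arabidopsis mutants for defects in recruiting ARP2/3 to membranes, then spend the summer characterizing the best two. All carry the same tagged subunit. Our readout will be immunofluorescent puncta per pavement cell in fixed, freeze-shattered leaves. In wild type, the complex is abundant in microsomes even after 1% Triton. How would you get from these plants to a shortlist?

A quick ranking could mistake washout for failed recruitment, since even Triton-resistant ARP2/3 can escape aldehyde-fixed tissue. Crosslink first. Bathe every genotype for 20 minutes in fresh 400 µM MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester), then for one hour in 200 µM MBS with 2% formaldehyde and 0.5% glutaraldehyde. Make both baths in PIPES/EGTA/magnesium buffer containing 0.05% Triton, at room temperature. Shattered leaves can then take 0.1% Triton. The benefit is documented only qualitatively, so try wild type with and without MBS, and verify actin preservation in each mutant before ranking.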